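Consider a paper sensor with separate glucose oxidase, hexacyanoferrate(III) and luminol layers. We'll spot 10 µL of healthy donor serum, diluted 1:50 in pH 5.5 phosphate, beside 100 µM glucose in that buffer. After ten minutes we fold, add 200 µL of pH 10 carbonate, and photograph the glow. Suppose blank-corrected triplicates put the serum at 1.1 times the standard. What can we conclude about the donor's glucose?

We can conclude that the donor's serum glucose is about 5.5 mM, or roughly 100 mg/dL, an ordinary value for a healthy person. With light proportional to glucose, the diluted sample contains 1.1 × 100 = 110 µM, and we multiply by 50 to recover the original concentration.

We might wonder whether a buffer standard is a fair comparison, since serum contains substances that consume peroxide or quench luminol radicals. To change our conclusion, they would have to remove a substantial share of the signal even after dilution. At 1:50, we expect roughly 6 µM urate, 1 µM ascorbate and 10 µM protein thiols, against around 100 µM glucose. Urate and albumin thiols react only slowly with peroxide at pH 5.5, and the carbonate dilutes them up to twentyfold further as the light reaction begins, with hexacyanoferrate(III) supplied separately as a reagent. The small amounts of catalase and haem in unhaemolysed serum are also diluted fiftyfold. We would therefore expect a modest bias, mostly downward, and even a ten percent loss would only move the true value to about 6 mM.

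Both spots also share the same buffer, incubation time and alkaline trigger, so the extent of enzymatic conversion and the efficiency of light collection largely cancel in the ratio. We report approximately 5.5 mM, with the scatter of our triplicates indicating its precision.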